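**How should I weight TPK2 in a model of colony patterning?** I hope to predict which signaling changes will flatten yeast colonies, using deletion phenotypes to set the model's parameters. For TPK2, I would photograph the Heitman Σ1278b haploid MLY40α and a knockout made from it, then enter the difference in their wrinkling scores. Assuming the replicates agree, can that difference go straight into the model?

**Best answer:** A TPK2 knockout in MLY40α is effectively a double mutant, because the parent carries a premature stop in RIM15. In Heitman Σ1278b haploids, RIM15 loss barely alters wrinkling itself but strengthens the otherwise faint effect of deleting TPK2. Your weight would be too large, however consistent the replicates.

Sequence both stocks across RIM15 position 1216, where T marks the stop and G is normal. Then delete TPK2 in a parent with intact RIM15, such as MLY41a, and compare it with that parent, keeping ploidy and mating type identical. Fit your model to that difference.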